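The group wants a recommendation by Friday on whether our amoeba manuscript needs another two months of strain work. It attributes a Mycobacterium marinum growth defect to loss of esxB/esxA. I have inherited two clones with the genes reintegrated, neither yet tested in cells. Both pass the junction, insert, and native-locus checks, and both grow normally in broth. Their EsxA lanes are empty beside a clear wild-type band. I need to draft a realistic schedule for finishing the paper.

An integrated esxB/esxA copy can restore roughly wild-type growth while EsxA remains invisible on a blot. The amount needed seems to be very small. Replacing these clones because of their empty lanes could therefore cost two months and gain us nothing.

I will schedule infections first and provisionally expect rescue. Both clones go in, with wild type and the deletion, and both go into the paper whatever happens. We need comparable starting loads and at least three independent fluorescence time courses, each lasting about 72 hours at 25°C. I am fixing the final reading as our endpoint now. After converting readings to fold change, I will divide each clone's gain over the deletion by wild type's gain over the deletion. Ratios consistently approaching one would support our attribution, although they would not demonstrate normal secretion.

Support for this expectation is thin enough that I want a fallback. If rescue fails, we will check the envelope lipid PDIM by thin-layer chromatography. Hemolysis cannot substitute, because bacteria lacking PDIM can still lyse red cells normally.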